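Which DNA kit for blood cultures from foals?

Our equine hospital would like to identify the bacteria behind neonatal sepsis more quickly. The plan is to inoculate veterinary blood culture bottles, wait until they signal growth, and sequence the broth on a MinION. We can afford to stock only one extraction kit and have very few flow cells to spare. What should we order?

**Best answer:** Start with QIAamp BiOstic Bacteremia. Positive cultures from people typically contain only about one-third host DNA, so even ideal host removal buys around 60% more microbial data. The depleting kits, MolYsis and QIAamp DNA Microbiome, give dirty, unsequenceable DNA in at least one lab's hands.

Foals and your bottles could differ, so extract 1–1.5 mL of untreated broth from several positives, sequence it, and filter out reads matching the horse genome. If most bases are microbial, or coverage arrives soon enough, make that your routine.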